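In Xenopus egg extract, adding 300 µM etoposide together with sperm nuclei stunts the nuclei and lowers chromatin-bound Cdc7. The Cdc7 loss persists when the DNA damage checkpoint is inhibited, so attributing all of etoposide's effects to the checkpoint would mislead you. Results differ between labs, so check this in your own extract.

Etoposide traps topoisomerase II on DNA. Trapping during sperm decondensation probably impairs nuclear assembly and thus Cdc7 recruitment, although the trapped enzyme could instead hinder Cdc7 binding directly.

Cdc7 is a kinase that phosphorylates the replication protein Mcm4, producing a gel shift. Early etoposide reduces this shift. The reduction requires checkpoint kinases and protein phosphatase 1, and probably also the drop in Cdc7, which otherwise appears to be in excess. Caffeine, a checkpoint inhibitor, restores the shift but not Cdc7, so judge the two separately.

Adding etoposide 30 minutes after the sperm gives normal-sized nuclei, less trapped topoisomerase and more Cdc7, though not necessarily the full amount. It also leaves the Mcm4 shift normal, and whether it still activates the checkpoint isn't established.

To check your extract, incubate sperm at 10 ng DNA/µl and 23 °C. Add vehicle or 300 µM etoposide at 0 or 30 minutes, with and without 5 mM caffeine. At several matched times after sperm addition, blot for chromatin-bound Cdc7, Mcm4 and a checkpoint marker. Measure nuclear size at 90 minutes.

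Run the same check with other doses, topoisomerase II poisons or extracts, and include any readout of yours that needs nuclear growth or import. The effect isn't established for preformed nuclei or cells, so check Cdc7 there too. Adding etoposide at the start remains right for purified topoisomerase assays or for studying decondensation itself.

Aphidicolin and the restriction enzyme EcoRV activate the checkpoint without visibly lowering the Mcm4 shift, so they need no delay to preserve it. To expose the checkpoint's effect on Mcm4, combine 100 µM aphidicolin with 0.75 µM of the Cdc7 inhibitor PHA-767491. This removes nearly all the shift, and caffeine reverses the effect. Include each drug alone, because the inhibitor itself causes partial loss.

Let your check decide the timing. If only early etoposide gives small nuclei or caffeine-resistant Cdc7 loss, add it at 30 minutes, provided the checkpoint still activates. If neither time does, keep your usual timing. If both do, or late addition gives no checkpoint signal, try aphidicolin or EcoRV and check it the same way.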